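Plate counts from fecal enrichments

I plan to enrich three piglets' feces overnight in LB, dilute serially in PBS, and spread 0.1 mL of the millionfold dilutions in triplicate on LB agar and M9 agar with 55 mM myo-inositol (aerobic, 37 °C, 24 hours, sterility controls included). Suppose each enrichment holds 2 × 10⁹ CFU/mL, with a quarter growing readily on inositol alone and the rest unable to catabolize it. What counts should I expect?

Following the cells first, I get 2,000 CFU/mL after a millionfold dilution, so 0.1 mL delivers about 200 CFU, of which 50 can use inositol. Brief handling in PBS should lose few, and clumping is already reflected in a titre expressed as CFU.

Could the other 150 grow on something else? Each plate receives only 0.1 nanolitre of the enrichment, containing roughly a nanogram or two of broth nutrients and even less fecal material. That cannot build visible colonies. Internal reserves allow a few divisions, and impurities in bacteriological agar might support pinpoints, but these should not resemble colonies fed by 55 mM inositol after 24 hours. An M9 plate without added carbon would show that background.

I also wonder whether true users could be missed because minimal medium slows growth. Since these grow readily on inositol, I expect smaller but countable colonies.

I would therefore expect about 200 colonies per LB plate and about 50 per inositol plate for each piglet, with sampling standard deviations of roughly 14 and 7, and clean sterility controls. That corresponds to 2 × 10⁹ and 5 × 10⁸ CFU/mL, or 25% inositol users in the enrichments, which need not match their share in the original feces.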